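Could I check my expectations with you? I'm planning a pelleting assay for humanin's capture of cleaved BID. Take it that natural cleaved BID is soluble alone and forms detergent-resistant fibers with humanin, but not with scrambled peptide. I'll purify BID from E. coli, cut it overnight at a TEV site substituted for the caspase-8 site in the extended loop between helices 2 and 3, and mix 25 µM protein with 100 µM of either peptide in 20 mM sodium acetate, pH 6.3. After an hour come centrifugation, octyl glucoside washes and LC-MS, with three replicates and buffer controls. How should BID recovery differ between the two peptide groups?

A pelleting assay relies on the protein staying soluble alone, entering a sedimentable assembly with its partner, and remaining there through the washes. These properties are given for natural cleaved BID, so the question is whether the engineered protein shares them.

The first concern is that the TEV sequence could alter fiber formation. It changes a few residues beside the cut, mostly at the end of the N-terminal fragment. To abolish capture, those residues would have to supply an essential humanin contact or substantially change the stability of the protein. They lie in a long, flexible loop, however, and the helical core and BH3 region are untouched. Cutting there should give essentially the same two noncovalently associated fragments as caspase-8 does. A modest change in assembly rate is possible, but loss of peptide specificity is unlikely. The exposed loop also suits TEV, so an overnight digest should be largely complete.

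A second concern is that octyl glucoside can separate the fragments of cleaved BID, exposing hydrophobic surfaces that might aggregate regardless of peptide. Here the detergent arrives only after centrifugation has separated the soluble BID for removal, and the fibers are taken to resist it. Aggregation of the small amount carried over could add background, but could hardly rival real capture from 25 µM protein with a fourfold excess of peptide. The buffer controls would also reveal it.

BID recovery should therefore be substantially higher in the washed humanin pellets, while the scrambled-peptide pellets should contain little BID, close to the buffer controls. The humanin supernatants should be correspondingly depleted. LC-MS should detect BID as its cleavage fragments, or their peptides if digested, and the two fragments need not be retained equally. The exact enrichment cannot be calculated from the information given, but the construct is a reasonable stand-in and the direction should be clear.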